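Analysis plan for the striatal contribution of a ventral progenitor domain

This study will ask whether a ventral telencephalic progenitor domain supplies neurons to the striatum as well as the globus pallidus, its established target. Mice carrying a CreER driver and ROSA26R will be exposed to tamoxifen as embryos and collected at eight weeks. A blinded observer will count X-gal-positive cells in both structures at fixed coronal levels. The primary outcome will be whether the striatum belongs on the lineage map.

A striatal count of zero will not by itself exclude a contribution, because real target regions can go unstained. As ROSA26R labels most adult forebrain neurons with appropriate drivers, we will first verify efficient recombination before striatal neurons are born, comparing pulses on successive days. No-tamoxifen animals and Cre in situ hybridization will test specificity.

Reports of labeling completeness vary among laboratories. We will therefore immunostain both structures for β-gal and NeuN in several mice and a Cre-negative control. Cre-dependent double labeling in an X-gal-negative striatum will indicate missed neurons. Weak pallidal labeling will prompt further adjustment of induction, while strong pallidal labeling will not validate a striatal zero.

A persistent zero will trigger a separate cross to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which omits progenitors but, on limited evidence, may reveal additional neurons. Tamoxifen treatment, age and levels will be identical. Given mosaic induction, only differences repeated across animals and litters will be assigned to the reporter.

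Reproducible, specific neuronal label will place the striatum on the map. Otherwise, we will report no detected contribution under the stated driver, timing and reporters.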